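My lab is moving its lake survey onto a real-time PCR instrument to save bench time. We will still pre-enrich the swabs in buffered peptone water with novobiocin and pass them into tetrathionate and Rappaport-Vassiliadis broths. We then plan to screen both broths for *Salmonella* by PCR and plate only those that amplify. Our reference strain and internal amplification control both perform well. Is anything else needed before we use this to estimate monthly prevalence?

Yes, add one XLT-4 plate per swab, streaked from the pre-enrichment regardless of the PCR result. Both of your screens sit downstream of selective broths, and *Salmonella* from surface water sometimes fails to come through either despite being culturable beforehand. Cells that do not multiply there may stay below the PCR detection limit. Your controls show only that the reaction works and that healthy cells grow.

Make the streak at BSL-2 while setting up the broths. Keep it at 37°C, look at 24 and 48 hours, then purify up to three suspect colonies and confirm them on your instrument. Carry on with the broths alongside it.

Call a swab positive whenever any route produces a confirmed isolate. Hold every "not detected" result until the direct plate has also finished negative. Use this arrangement from the first month onward, because changing routes would distort the trend.

The evidence is slim and concerns plated broths, so your gain over PCR screening is unknown. Find it by dividing plate-only positives by total positives monthly, and see whether including them alters the seasonal pattern.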